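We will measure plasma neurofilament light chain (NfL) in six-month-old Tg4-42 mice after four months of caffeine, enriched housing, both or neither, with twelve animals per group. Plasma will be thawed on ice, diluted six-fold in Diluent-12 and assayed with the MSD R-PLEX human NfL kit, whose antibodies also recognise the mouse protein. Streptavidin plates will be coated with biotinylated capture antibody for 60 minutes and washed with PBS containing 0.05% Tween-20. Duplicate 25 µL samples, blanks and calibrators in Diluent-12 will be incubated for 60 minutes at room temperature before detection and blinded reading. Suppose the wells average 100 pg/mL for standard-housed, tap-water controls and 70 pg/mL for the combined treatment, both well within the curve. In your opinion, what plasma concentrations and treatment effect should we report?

The calibrators give the concentration in the well, so both means need multiplying by six. Human calibrators could read mouse NfL with somewhat different efficiency, but the antibodies recognise it, and any proportional bias is shared by both groups and cancels in the percentage change. Both readings lie within the curve, and the samples are diluted identically.

Report plasma NfL as 600 pg/mL in controls and 420 pg/mL with combined treatment, against the kit's human calibrator. That is a reduction of 180 pg/mL, or 30%. Give its confidence interval using the twelve animals per group, and assess caffeine, housing and their interaction by two-way ANOVA across all four groups.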